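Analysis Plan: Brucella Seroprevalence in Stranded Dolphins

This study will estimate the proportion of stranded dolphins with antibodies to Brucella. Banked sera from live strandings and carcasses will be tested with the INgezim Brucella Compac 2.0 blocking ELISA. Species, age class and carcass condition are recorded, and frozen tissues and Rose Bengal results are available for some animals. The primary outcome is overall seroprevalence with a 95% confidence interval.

Most laboratories would begin with the kit's livestock dilution of 1:5 or 1:10. In dolphins, that would overstate the primary outcome, with false positives in around a fifth of unexposed animals at 1:5 and a smaller share at 1:10. The likely cause is nonspecific or cross-reactive blocking, which the assay cannot distinguish from specific antibody.

Our working dilution will therefore be 1:20, prepared as 5 µL serum in 95 µL diluent, with the cut-off unchanged at 40%. We will not default to 1:40, where sensitivity starts to fall. Verification will precede survey testing.

1. Reference positives will come from dolphins in which Brucella was cultured. Reference negatives will come from several dozen dolphins in managed care with prior negative serology, no contact with wild animals and no compatible disease. Strandings of unknown status will be excluded from both groups.
2. Every reference serum will occupy duplicate wells at 1:5, 1:10, 1:20 and 1:40.
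3. Inhibition will be expressed as 100 × (1 − sample optical density / negative control optical density) and plotted by group and dilution.
4. A dilution will be eligible only if it yields no false positives. We will adopt the eligible dilution that detects the most reference positives.
5. Performance will be reassessed on independent reference material, if obtainable, and reported with confidence intervals.

Survey sera will then be classified at the adopted dilution. A negative Rose Bengal result will not reverse an ELISA positive, since that test can fail to detect infected dolphins. Seropositive animals will be described as exposed, and infection will be investigated by culture and PCR, with priority given to cerebrum and cerebrospinal fluid.

The report will identify 1:20 as provisional because little independent evidence supports it. It will also state that early or weak responses may go undetected, and that specificity in captive animals may not carry over to decomposed carcasses.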